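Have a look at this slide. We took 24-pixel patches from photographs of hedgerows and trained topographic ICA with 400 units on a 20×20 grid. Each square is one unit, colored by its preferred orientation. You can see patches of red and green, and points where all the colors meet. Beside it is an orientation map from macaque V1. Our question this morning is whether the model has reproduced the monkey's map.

Imagine walking across each picture. In the monkey, your receptive fields glide through the visual field. In the model, they drift briefly and then jump, because units were arranged by correlated energy. This red patch and that distant green one may be staring at the same spot.

So move every unit to where it looks. Fit Gabors, remove the bad fits, and put an orientation-colored dot at each fitted center. Don't smooth. That is the map you judge, and you should expect confetti.

For a number, split the units into four equal orientation ranges, then repeat with five and six. Drop each class's M centers into B equal bins, roughly one bin per unit. Sum p log(pB) over occupied bins, with p the fraction in each. Compare that with 10,000 uniformly random sets of M points. A middling score means no detectable domains, and the bottom 5% means more even than chance. Both count against the model. A high score needs checking against shuffled orientations, since all the centers might be bunched. Finally, plant artificial domains to make sure you could detect them.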